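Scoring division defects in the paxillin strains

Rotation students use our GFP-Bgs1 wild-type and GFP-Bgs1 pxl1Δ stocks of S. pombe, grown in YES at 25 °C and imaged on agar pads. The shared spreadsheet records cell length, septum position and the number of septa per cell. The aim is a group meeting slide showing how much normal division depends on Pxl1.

GFP-Bgs1 partly rescues ring sliding and septation in pxl1Δ, so these stocks probably understate that dependence.

1. Add matched strains with untagged Bgs1, because a tagged control cannot reveal rescue of the mutant.
2. Stain all four with Calcofluor White, so that scoring is independent of GFP.
3. Present the untagged difference as the result, because it excludes the rescue.
4. Compare it with the tagged difference, because the evidence comes from a single construct and ours may differ.
5. Label any tagged-only result "GFP-Bgs1 background, probable underestimate," so that nobody mistakes a mild phenotype for a minor role.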